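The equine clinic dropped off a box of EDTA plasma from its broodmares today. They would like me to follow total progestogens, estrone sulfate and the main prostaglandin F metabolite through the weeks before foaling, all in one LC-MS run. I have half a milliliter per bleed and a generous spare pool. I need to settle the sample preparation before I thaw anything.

Normally I would crash the proteins straight away, but bound hormone could go down with them. Phosphoric acid is tempting, yet it can make recovery worse. I'll digest the proteins first instead.

After equilibrating 500 µL with internal standards, I'll add proteinase K to 0.4 mg/mL and CaCl2 to 5 mM, then shake hard for 15 minutes at 37 °C. Only then do I precipitate, with 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol. Following a cold shake and spin, 750 µL of supernatant plus 450 µL of water gives about 25% methanol, ready for conditioned HLB. I'll rinse with water and 5% acetonitrile, and collect in acetonitrile.

Support for this is thin, and horse binding proteins may behave differently. I'll therefore prepare the pool with and without enzyme, comparing native yields and recovery at three spike levels. Raw areas are what count there, since internal standard ratios mask losses. I also want an enzyme blank and a time course showing that yields level off.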